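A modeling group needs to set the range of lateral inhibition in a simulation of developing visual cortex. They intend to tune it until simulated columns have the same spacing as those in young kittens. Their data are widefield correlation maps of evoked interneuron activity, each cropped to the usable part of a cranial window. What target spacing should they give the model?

Most people would tune to the average best wavelet wavelength. To see the risk, write a map as

C(x) = M(x)[b + p(x)],

where M is one inside the window and zero outside, b is widespread correlation, and p is any columnar pattern. The wavelet transform W is linear, so

W[C] = bW[M] + W[Mp].

The search maximizes the magnitude of this sum. With p = 0, the window's edges still supply a maximum, possibly at a believable spacing. The inhibitory range would then be calibrated to the craniotomy.

Setting p = 0 also defines the control. Fit bM for every kitten with unchanged settings, replacing the constant with a smooth, nonperiodic decay plus matched noise if the mean gets subtracted. Calculate d = real wavelength − control wavelength, and test whether its mean across animals differs from zero.

Adopt the target only if it does and the maps contain repeating patches. Otherwise, these data supply no established spacing, although columns may exist, and the modelers should explore several inhibitory ranges.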